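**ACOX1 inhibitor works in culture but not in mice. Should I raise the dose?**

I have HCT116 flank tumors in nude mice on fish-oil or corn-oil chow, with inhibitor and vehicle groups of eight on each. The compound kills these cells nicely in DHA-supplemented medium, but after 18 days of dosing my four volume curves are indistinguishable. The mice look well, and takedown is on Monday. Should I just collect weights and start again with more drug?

**Accepted answer**

Hold off, because you haven't yet measured whether cancer cells were lost. In fish-oil-fed mice, blocking ACOX1 can leave a full-sized tumor containing fewer of them. The room seems to be taken up by fluid and necrosis, and possibly stroma. Your balance will probably be fooled along with your calipers. This isn't firmly established, but your own tumors can tell you whether it is happening.

Before Monday, write down viable cancer burden as your primary readout, noting that you chose it after seeing the curves. Keep measuring for humane limits, and give all four groups the same time on treatment.

**At the bench,** photograph each tumor and weigh it whole. Cut it in half, drain it by a fixed routine and weigh it again, logging the loss as fluid. Fix and paraffin-embed full cross-sections carefully, as they may be fragile. Take three or more evenly spaced levels for pan-keratin, vimentin and a nuclear stain, plus adjacent H&E to map necrosis.

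**At the scanner,** capture everything. This matters most, because hunting for healthy-looking fields throws the effect away. Blind the files, lock your thresholds and mask out skin. Dead debris can still stain for keratin, so a positive cell qualifies only if it has an intact nucleus and lies outside necrosis. Tally vimentin-positive, keratin-negative stroma on its own.

**For each mouse,** calculate:

Burden = drained weight × (viable cancer-cell area / total tissue area)

Total tissue includes necrosis and stroma, but not tears or emptied cavities. Show the weight and the fraction as well as their product. Compare inhibitor against vehicle on each chow, then test diet × drug on log burden.

Finally, hand-annotate some slides from every group to check the software, and track damaged sections by group. Binning those could cost you your strongest responders. If burden falls while volume doesn't, see whether fluid, necrosis or stroma accounts for it. If composition matches everywhere, your size result stands.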